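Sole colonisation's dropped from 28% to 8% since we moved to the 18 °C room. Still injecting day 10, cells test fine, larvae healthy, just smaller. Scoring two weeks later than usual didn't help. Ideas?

My best bet is that day 10 is now too early. Senegalese sole take donor cells best around the onset of metamorphosis, about day 10 and 5.2 mm at 22 °C, and much less well before or after, possibly because the genital ridge is only briefly ready to attract and hold them. Your smaller larvae have probably not reached that stage. Since later scoring didn't help, colonisation probably isn't just delayed.

Stage larvae daily and inject as the eye starts to migrate, before they fully settle, checking against old records or photos. Degree-days give a rough starting estimate: 220 divided by the temperature in °C, or about day 12 now. The exact peak is uncertain, so split one spawn across days 10, 12, 14 and 16, with comparable cell preparations and about 40 larvae each, and score at equal degree-days after injection. Record length and eye migration so you have a staging rule for future batches.

Smaller larvae may also retain less of the injection. Check a few by fluorescence straight afterwards and the next day, and if cells are leaking out, use a finer needle and a smaller, more concentrated dose.

The other possibility is that 18 °C itself reduces donor cell migration or survival. Move half the day 10 group gradually to the old temperature after injection. Recovery there alone points to temperature, whereas recovery in the later groups points to stage. If neither helps, rear in heated tanks at the old temperature throughout, and check the actual water temperature with a logger.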